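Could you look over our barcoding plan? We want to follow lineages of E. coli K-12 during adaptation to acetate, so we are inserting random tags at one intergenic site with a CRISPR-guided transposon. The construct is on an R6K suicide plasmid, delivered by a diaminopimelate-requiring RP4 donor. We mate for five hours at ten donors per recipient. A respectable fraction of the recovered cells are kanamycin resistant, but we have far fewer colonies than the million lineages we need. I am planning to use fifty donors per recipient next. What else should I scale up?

Hold off on the extra donors, because they may be costing you lineages. Natural RP4 makes an entry-exclusion protein, TrbK, that limits further mating once a cell has received the plasmid. Ordinary suicide plasmids lack it, so donors keep engaging the same recipient and can kill it. Your resistant fraction cannot reveal this lethal zygosis, since it describes only survivors.

1. Put trbK on the plasmid you deliver, with a promoter and ribosome-binding site that work in K-12. This is the main change, and it takes a few hundred bases. A copy that stays in the donor cannot protect recipients.

2. Build two placements. Inside the transposon is the tested one, but every lineage would keep the gene, which could affect fitness or later RP4 matings. Since your tags should be neutral, also try the backbone. Protection from there should be temporary and is unproven.

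3. Check for restriction sites and targets of any active host CRISPR system. If your strain has EcoKI, remove or methylate its sites. Degraded DNA makes no TrbK.

4. Mate both versions and the original at 1:1, 10:1 and 50:1, in triplicate. Fix recipient input and time, and include recipients without donors. Do not assume that protection extends beyond 10:1.

5. Plate without diaminopimelate, both with and without kanamycin. Survival is total viable recipients after mating divided by those in the donor-free control. A decline with donor excess that trbK reverses indicates lethal zygosis. If losses remain, use fewer donors or a shorter mating.

6. Choose the condition giving the most edited cells per mating, then adjust transposase expression. Protection by itself may only prevent the decline.

Before starting the evolution, sequence the tags to confirm that the additional colonies represent additional lineages.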